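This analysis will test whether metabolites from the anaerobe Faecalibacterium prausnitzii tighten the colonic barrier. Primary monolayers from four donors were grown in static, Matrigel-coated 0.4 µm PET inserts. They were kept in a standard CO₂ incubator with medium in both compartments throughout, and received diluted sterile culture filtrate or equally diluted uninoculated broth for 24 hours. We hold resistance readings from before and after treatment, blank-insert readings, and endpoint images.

Analyze the resistance data as collected, and retain the standard inserts for any repeats. Subtract the blank, multiply by membrane area, and express each endpoint relative to its own baseline. Then compare filtrate with broth, pairing by donor, and review the images for routine quality control. Cell loss caused by this support is a concern at an anaerobic air-liquid interface, particularly during bacterial coculture, where collagen-filmed 8 µm PET is indicated. These cultures remained submerged and oxygenated, conditions that 0.4 µm PET handles well, so no change of membrane is warranted.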